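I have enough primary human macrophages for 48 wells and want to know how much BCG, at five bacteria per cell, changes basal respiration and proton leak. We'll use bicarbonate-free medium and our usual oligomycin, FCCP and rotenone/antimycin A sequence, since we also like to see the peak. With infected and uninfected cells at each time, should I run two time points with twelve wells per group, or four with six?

Before counting replicates, consider that each well is being asked both to undergo a challenge and, afterward, to report what its background was before that challenge. A sample that reacts to the first task can't be trusted with the second, and repeating it more often only makes a biased answer more precise.

FCCP is the challenge in your case. When heavily infected macrophages receive it and then rotenone/antimycin A, their oxygen consumption can climb beyond the starting rate, probably owing to an oxidative burst. Treating that as non-mitochondrial background understates basal respiration and leak, sometimes enough to turn them negative. Controls are less likely to be affected, so four time points could give you a detailed time course of an overstated effect.

Choose two time points, and use the extra wells to obtain a background untouched by FCCP. Divide every group of twelve, controls included, into six with your usual sequence and six with oligomycin, vehicle and rotenone/antimycin A, on the same plate and schedule. You'll still see the peak in the first six. From the second six, average the lowest normalized rates after the inhibitors. That group's basal respiration is its last baseline minus this average, and its leak is its oligomycin minimum minus the same number.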